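Urea treatment is meant to unfold a newly made protein so that it threads into isolated mitochondria faster. Yet precipitating and unfolding a protein with a strong targeting sequence can reduce its import. The procedure probably discards assisting factors that had attached to it in the extract where it was made.

Antibody mapping by electron microscopy is meant to reveal which sites a vaccine has boosted. Antibody fragments are bound to antigen, and the complexes are purified for imaging. Weak binders can go unseen, possibly because they let go on the way. In both methods, preparation seems to undo an association that mattered.

**Exercise**

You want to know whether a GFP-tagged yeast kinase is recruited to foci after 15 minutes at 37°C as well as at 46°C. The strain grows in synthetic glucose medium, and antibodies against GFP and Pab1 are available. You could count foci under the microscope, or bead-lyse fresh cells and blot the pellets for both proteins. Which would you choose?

**Solution**

The second route dismantles the sample before measuring it, so only durable attachments will register. The kinase corresponds to the assisting factor or weak antibody, and fractionation to the step that sheds it. An empty lane at 37°C could wrongly suggest that recruitment requires severe heat.

Choose microscopy. Native fractionation can lose a protein from mild-heat foci while Pab1 still sediments, probably reflecting a difference in stability. If you also want a blot, the import remedy of omitting the harsh step is unavailable, since cells must be broken. Instead, divide each culture after stress and crosslink one portion before lysis, using 1% formaldehyde on ice for an hour and then 0.1 M glycine. This can recover such a protein, although it has been little tested. Reverse the crosslinks for 20 minutes at 95°C in sample buffer, and require enrichment over fixed unstressed cells, with Pyk1 remaining soluble.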